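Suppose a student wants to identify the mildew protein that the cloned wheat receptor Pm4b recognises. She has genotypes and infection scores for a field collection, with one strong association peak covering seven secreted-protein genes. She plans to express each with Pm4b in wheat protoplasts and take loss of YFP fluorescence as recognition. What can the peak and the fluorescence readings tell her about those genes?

An association peak marks variation that changes the outcome of infection. A recognised effector shared by nearly all strains supplies little such variation, whereas a protein that blocks the response in only some strains supplies plenty. A peak therefore need not contain the trigger. For Pm4, the trigger is the largely conserved AvrPm4, which mutagenesis reveals and mapping misses. Virulence maps to the suppressor SvrPm4 on another chromosome.

Now consider a well. Recognition lowers fluorescence when receptor and trigger meet. With receptor alone, a suppressor and an irrelevant protein both leave the cells alive, so her screen cannot separate them. They differ only when there is death to reduce. The procedure follows from that.

1. Check AvrPm4's position, sequence and expression in a few strains of each phenotype. Variation that tracks virulence would favour starting pairwise. An intact, expressed copy in both groups, outside the peak, calls for suppression wells immediately.

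2. Confirm that Pm4b plus AvrPm4 kills wheat protoplasts. The pair does not kill Nicotiana benthamiana leaves, which leaves nothing to rescue there.

3. Use cells stably overexpressing Pm4b, or transfect 0.5 pmol of plasmid for each of its two isoforms against 3 pmol each for effector and reporter. Transient Pm4b-V2 is partly autoactive, so include receptor alone.

4. Test a virulent and an avirulent strain's allele of every candidate with Pm4b, both with and without AvrPm4. Balance DNA with GUS plasmid.

5. Calculate rescue as YFP with receptor, trigger and candidate minus YFP with receptor, trigger and GUS. Seek a reproducibly positive value specific to the virulent allele.

SvrPm4 from virulent GBR_JIW2 gives rescue, and that from avirulent CHE_96224 does not. The direct evidence extends only to that one active allele in cells stably overexpressing Pm4b.

She should treat AvrPm4 as the recognised protein and screen her seven genes for rescue to explain the peak.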